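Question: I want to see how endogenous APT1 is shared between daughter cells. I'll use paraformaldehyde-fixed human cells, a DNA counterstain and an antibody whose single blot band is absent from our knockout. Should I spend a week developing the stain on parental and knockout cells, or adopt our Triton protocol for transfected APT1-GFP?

Best answer: Most people would ask whether the antibody recognizes APT1 at all, but your knockout blot settles that.

You are, though, moving from unfolded protein to a crosslinked specimen, where neighbours or folding can hide a plentiful target. HIV capsids in the nucleus seem to vanish because a host protein coats them and excludes antibodies. APT1's epitope is probably covered too, so Triton could leave both daughters looking empty, even though it works on overexpressing cells.

Spend the week. Denaturing retrieval can uncover a mainly mitochondrial signal, although labs report mixed results. In place of Triton, give fixed, quenched cells 30 minutes in 5% SDS in Tris-EDTA, pH 9.0, then 5 minutes at 95°C, and wash well. Don't aim for the fusion's Golgi and plasma membrane pattern, which seems tag-driven. Test both treatments on both lines, and choose the one that stains only parental cells.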